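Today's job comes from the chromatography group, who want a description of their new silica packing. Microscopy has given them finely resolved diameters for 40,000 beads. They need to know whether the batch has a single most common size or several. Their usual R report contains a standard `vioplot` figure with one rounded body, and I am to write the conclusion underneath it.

Two equal Gaussian populations of spread σ keep separate peaks under Gaussian smoothing h only when their means differ by over 2√(σ² + h²). I can't assume this package uses the textbook h. Its default can erase a split of about 2.5σ despite a huge bead count, so that rounded body settles nothing.

My conclusion will wait for `diptest::dip.test(beads)`, which involves no bandwidth, and for `DataVisualizations::MDplot` beside a narrow-binned histogram. If p is small, I will report evidence against a single mode and use those plots to locate the peaks.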